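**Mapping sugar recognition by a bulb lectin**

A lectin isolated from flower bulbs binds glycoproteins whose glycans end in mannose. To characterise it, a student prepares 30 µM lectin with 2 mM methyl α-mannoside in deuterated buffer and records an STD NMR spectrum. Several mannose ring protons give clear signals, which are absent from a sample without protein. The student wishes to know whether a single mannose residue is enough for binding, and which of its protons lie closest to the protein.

Interpretation starts with the identity of the ligand in the tube. When an oligosaccharide gives signals only from its terminal residue, that residue has not been shown to suffice. Its neighbour may contribute through hydroxyl groups or at positions obscured by overlap. The monosaccharide glycoside and a linkage isomer are then needed to define the motif.

In this example, the ligand is itself a monosaccharide glycoside. No neighbouring sugar is present to supply hidden contacts, so the direct reading is correct: one mannose residue supports detectable binding at 2 mM. Ordinary epitope mapping can proceed.

1. Assign the ligand's resonances in the same buffer and at the same temperature as the binding experiment. Enter protons that cannot be separated as undetermined.
2. Integrate each resolved resonance in the off-resonance spectrum, Ioff, and the on-resonance spectrum, Ion. Calculate STD = (Ioff − Ion)/Ioff. The blank protein-free sample already excludes direct irradiation of the ligand.
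3. Divide each effect by the largest and express it as a percentage. Higher values generally indicate closer approach to protein protons, within a range of about 5 Å.
4. If the ranking must be precise, repeat at several saturation times and compare initial build-up rates. Differences in proton relaxation can distort a map taken at one long saturation time.
5. Check site specificity in the customary way, with a known competitor or a folded mutant whose site is blocked. Loss of the signals supports binding at that site.

The report should state that methyl α-mannoside binds under the stated conditions and should present the proton map. The percentages describe proximity and do not measure affinity, which requires a titration. Larger glycans might bind more tightly, but that would not alter the finding that a single residue is enough.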